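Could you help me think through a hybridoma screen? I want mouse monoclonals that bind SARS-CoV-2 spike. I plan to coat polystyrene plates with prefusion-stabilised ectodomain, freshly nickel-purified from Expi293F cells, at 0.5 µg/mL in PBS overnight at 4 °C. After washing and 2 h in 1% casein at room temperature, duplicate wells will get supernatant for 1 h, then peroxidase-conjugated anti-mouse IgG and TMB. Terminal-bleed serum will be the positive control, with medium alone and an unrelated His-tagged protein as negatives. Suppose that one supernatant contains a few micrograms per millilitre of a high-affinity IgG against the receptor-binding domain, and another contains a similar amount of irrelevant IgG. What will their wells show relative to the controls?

If I imagine this screen missing a good antibody while every control looks fine, I end up at the state of the coated spike. Immune serum recognises many epitopes, including those on unfolded protein, so it could stay strongly positive even if one conformational epitope had disappeared. Neither negative control would reveal that loss.

The step I would suspect is the cold, because some prefusion-stabilised ectodomains lose their ordered trimer structure during refrigerated storage. But that develops mainly over days to weeks, and this protein is fresh, spends one night at 4 °C, and then has two hours at room temperature, which would if anything favour recovery. The receptor-binding domain is also an independently folded, disulfide-stabilised unit that generally keeps its epitopes when the trimer loosens. Cold might shift the signal from an antibody that bridges protomers, but turning a typical RBD binder negative would require nearly all its sites to vanish. I don't think that is likely here.

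I also wonder whether adsorption to polystyrene could bury or distort the epitope. It will on some molecules, but they land in many orientations, each carrying three RBDs. A 50 to 100 µL coat offers 25 to 50 ng of spike per well, and peroxidase detection needs only a fraction of that to be accessible. A few micrograms per millilitre of IgG is roughly 20 nM, enough to occupy most available sites for a high-affinity antibody within the hour.

I therefore expect the RBD supernatant to give strong blue wells, turning yellow with acid, plausibly at an absorbance of roughly 1 or more and possibly approaching the serum control. It should stay at background on the unrelated His-tagged protein. The irrelevant IgG should resemble medium alone on both antigens, roughly 0.05 to 0.1. I would run the screen as planned.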